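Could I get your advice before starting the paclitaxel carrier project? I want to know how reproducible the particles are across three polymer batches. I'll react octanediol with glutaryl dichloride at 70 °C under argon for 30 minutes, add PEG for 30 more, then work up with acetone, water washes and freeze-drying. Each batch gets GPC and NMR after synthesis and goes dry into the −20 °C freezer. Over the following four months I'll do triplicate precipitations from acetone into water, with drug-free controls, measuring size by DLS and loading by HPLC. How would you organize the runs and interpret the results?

You have two sources of variation to separate: differences between polymer batches, and differences between precipitations of the same batch. Step-growth chain length is sensitive to stoichiometry and moisture during the reaction, so the batches may well differ, and your GPC and NMR will show that through molecular weight, dispersity and PEG content.

Since this is a polyester, I wonder whether the chains will be the same length in month four. Appreciable hydrolysis needs water, helped along by warmth, acid or base. Your washes remove the HCl and small acidic residues, freeze-drying removes the water, and −20 °C greatly slows whatever reaction remains. An octanediol glutarate polyester should change negligibly over four months under those conditions, so the initial characterization will still apply. Just let the closed vials warm before opening, as usual.

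For the schedule, each batch should experience the same preparation days. Hold polymer concentration, drug feed, acetone-to-water ratio, addition rate, stirring and solvent removal constant. Measure DLS at a fixed dilution and time after preparation, and remove unencapsulated paclitaxel, including crystals, the same way before HPLC. Each replicate should be a separate precipitation from a fresh solution, with repeat instrument readings averaged into one value.

I would run three sessions, each containing one loaded and one drug-free precipitation from every batch in random order, for 18 preparations in all. Report mean and standard deviation for diameter, polydispersity and loading, and analyze with batch and session as factors. Set acceptable limits beforehand, perhaps 10% for size and 15% for loading. If the batch means agree within those limits and the replicates are tight, the process is reproducible across these three batches. If one batch consistently stands apart, attribute that to its synthesis and look to its GPC and NMR for the reason, using the empty particles to see whether the difference depends on the drug.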